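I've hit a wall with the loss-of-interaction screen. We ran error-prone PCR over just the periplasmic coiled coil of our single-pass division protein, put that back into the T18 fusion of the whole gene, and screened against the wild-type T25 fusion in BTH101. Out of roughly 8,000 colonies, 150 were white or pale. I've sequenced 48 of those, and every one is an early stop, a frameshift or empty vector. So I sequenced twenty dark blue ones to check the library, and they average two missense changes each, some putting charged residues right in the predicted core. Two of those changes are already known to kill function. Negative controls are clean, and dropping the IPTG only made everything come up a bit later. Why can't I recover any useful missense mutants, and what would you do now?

Most likely the full-length fusions stay together despite a damaged coil, so only nulls turn white. Membrane tethering, transmembrane contacts or bridging by E. coli division proteins could each do this. Alternatively, the coil does something other than bind this partner.

1. Pause screening and fuse T18 and T25 to the N-terminus of the whole periplasmic region. Omit the tail, transmembrane segment and any signal peptide, so it stays cytoplasmic, away from envelope partners. This won't suit a domain needing disulfides or its helix to associate, so check that wild type is strongly positive.

2. Measure liquid activities for a coil deletion, charged core mutants and both nonfunctional substitutions, with westerns and empty-vector controls. Test each against itself and wild type, since one mutant copy may not suffice.

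3. Rescreen in this format only once a known mutant separates from wild type, checking pale colonies for intact fusion before sequencing. Confirm hits by cross-linking the full-length protein, and test function separately.

If nothing separates, screen for failed complementation in a depletion strain and test stable mutants by co-IP.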